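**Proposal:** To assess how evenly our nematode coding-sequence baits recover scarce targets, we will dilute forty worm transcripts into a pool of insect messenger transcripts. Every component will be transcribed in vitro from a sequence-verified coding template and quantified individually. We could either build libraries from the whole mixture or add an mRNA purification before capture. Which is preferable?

**Review:** Unequal input could masquerade as uneven capture, but individual quantification answers that.

The first option leaves all the cleanup to the baits, which is costly whenever abundant background survives. With nematode total RNA from insect tissue, multimapping rRNA can leave only 20-30% of mapped reads countable, versus roughly 50% after poly(A) selection, however well bacterial capture performs. This is unexplained and inconsistent across labs, so check it when you move to tissue.

Whatever its route, though, that carryover requires rRNA in the sample, and your synthetic mixture contains none. A purification would only add losses that could be mistaken for bait bias. Build the libraries from the whole mixture and capture them directly.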